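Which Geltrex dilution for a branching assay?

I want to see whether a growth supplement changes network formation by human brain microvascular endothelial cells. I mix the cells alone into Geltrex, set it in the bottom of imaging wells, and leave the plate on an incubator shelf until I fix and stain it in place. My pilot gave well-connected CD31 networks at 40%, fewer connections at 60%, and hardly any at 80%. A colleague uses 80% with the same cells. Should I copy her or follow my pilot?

Best answer: Copying the 80% recipe would leave your controls with hardly any connections, so you could miss an inhibitory effect entirely. Follow your pilot and use 40%.

A plate pilot can mislead when the cells are destined for free-floating droplets around organoids. There the gel is a temporary carrier that delivers cells to the tissue as it degrades, so networks can form even from 80% gel. Those droplets must also survive collection and shaking, and they break easily at 60%. That may be your colleague's situation.

Your cells, however, are alone in gel that stays in a stationary well through staining. The pilot therefore measured the same thing your experiment will measure, and you can proceed normally.

1. Thaw the same Geltrex lot on ice, and chill your tips and tubes.
2. Combine two volumes of Geltrex with three volumes of cold cell suspension. Keep the final cell density used in your pilot.
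3. Dispense the same volume per well as before, avoiding bubbles, and let it set for about 30 minutes at 37°C.
4. Gently add medium containing supplement or vehicle. Spread replicate wells of each condition across the plate, and keep other growth factors constant.
5. Incubate for the period that gave clear networks in the pilot, then fix all wells together and stain for CD31.
6. Image matching positions and depths with identical settings. Measure coverage, junction density and free ends with the condition labels hidden.
7. Average the fields within each well, repeat with independent cell preparations, and compare supplement with vehicle across those repeats.

Check that the vehicle wells resemble your pilot and that the gel remains attached after washing. When you change lots, repeat the short dilution series and again choose the concentration that gives clear, reproducible networks in your wells.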